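Preparing a sample can create species that it never contained. When PCR copies two splice variants of very different lengths, a strand of one can anneal to a strand of the other. The unmatched stretch loops out, and the slow-running hybrids resemble additional variants.

Likewise, amplifying wholly unspliced plant bZIP60 template yields a faint product of spliced length, probably because folded template is miscopied. These cases share a pattern, though no mechanism, and both are revealed by putting known material through the procedure.

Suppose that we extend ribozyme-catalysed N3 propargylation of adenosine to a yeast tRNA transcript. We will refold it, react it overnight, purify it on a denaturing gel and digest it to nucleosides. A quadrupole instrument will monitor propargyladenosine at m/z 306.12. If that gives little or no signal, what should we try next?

This plan also processes a susceptible molecule before identifying it. The alkylated base replaces the awkward template, and purification replaces PCR. Here, however, the new form would go unseen, and we might wrongly blame tRNA folding.

In short RNAs, gel purification turns the +38 Da adduct into a clickable +28 Da aminoimidazole, probably by deformylation of a ring-opened +56 Da intermediate. Suspect this in tRNA, and check before changing the reaction.

1. Rerun the digest in positive mode, monitoring m/z 296.13 and 324.13 as well as 306.12. Absorbance at 260 nm can miss the product.
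2. Include unmodified tRNA, which should lack these peaks.
3. Measure a short propargylated RNA intact before and after the same purification, looking for a 10 Da drop.
4. If 296.13 appears only in reacted tRNA, adopt it as the main product ion.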